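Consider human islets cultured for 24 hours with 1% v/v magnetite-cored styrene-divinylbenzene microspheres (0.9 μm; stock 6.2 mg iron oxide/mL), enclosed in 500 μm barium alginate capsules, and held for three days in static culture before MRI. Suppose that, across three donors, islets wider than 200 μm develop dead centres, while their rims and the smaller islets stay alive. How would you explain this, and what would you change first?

We first ask whether the microspheres could be killing the cells. The labelling medium contains about 62 μg of iron oxide per mL, a modest dose enclosed in polymer, and particles this large lodge mainly in the outer cell layers. Toxicity should therefore strike the rims and the small islets hardest, since they carry the most label per cell. Those are exactly the cells that survive, so we can set the label aside.

Death that depends on size and starts at the centre points to diffusion. An isolated islet has no blood flow, and its outer cells consume oxygen as it moves inward. In a 200 μm islet, oxygen must cross 100 μm of respiring tissue, already near the limit in ordinary culture. We have added roughly 150 μm of alginate and a layer of unstirred medium, both of which lower the oxygen available at the islet surface.

The dead centres are hypoxic necrosis, and we would first improve oxygen delivery by culturing the capsules sparsely in shallow medium on a gas-permeable surface.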